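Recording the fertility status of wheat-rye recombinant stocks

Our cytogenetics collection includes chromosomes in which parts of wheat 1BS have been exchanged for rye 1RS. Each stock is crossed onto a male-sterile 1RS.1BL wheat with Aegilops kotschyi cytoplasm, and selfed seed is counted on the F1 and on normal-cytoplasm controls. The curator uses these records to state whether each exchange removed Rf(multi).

An arm that retains Rf(multi) can give an almost seedless F1, then ordinary fertility after backcrossing, with one copy present both times. Empty heads therefore cannot prove removal. Fertile normal-cytoplasm controls cannot prove it either, as they set seed with or without the locus.

1. Cross each seedless F1, as the mother, to the 1RS.1BL maintainer. The progeny inherit the sterilizing cytoplasm and receive no outside restorer.
2. Find the roughly one in two carrying the recombinant arm, using markers within its wheat segment. Only these plants test the stock.
3. Grow them beside the sterile tester, a single-dose restorer and normal-cytoplasm plants, so that all references share their conditions. Bag heads to exclude foreign pollen.
4. Calculate each plant's seeds per spikelet. Enter "retained" for values around 2, matching the single-dose reference, because an arm that has lost the locus should stay sterile.
5. Enter "nonrestoring, consistent with removal" only when subsequent backcrosses and a second tester agree. Recovery is unexplained and thinly documented, so one further sterile generation is insufficient.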